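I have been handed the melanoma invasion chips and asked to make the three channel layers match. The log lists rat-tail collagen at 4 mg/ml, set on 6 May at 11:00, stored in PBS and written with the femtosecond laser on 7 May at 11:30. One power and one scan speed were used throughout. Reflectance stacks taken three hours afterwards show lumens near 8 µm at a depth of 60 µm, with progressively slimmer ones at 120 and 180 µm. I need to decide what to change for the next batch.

My first thought is that the deeper layers need more dose. Could they instead have opened properly and then closed? That happens when newly set collagen is written and cannot hold its shape after the bubbles collapse. These gels had a full day in PBS before writing, so that cause is absent. Narrowing with depth at a fixed dose is expected, and I will correct it in the normal way.

I will keep the preparation unchanged and use one chip for calibration. The top layer can retain its settings. At 120 and 180 µm, I will hold the power steady and write test lines at successively slower speeds, since dose goes as power over speed. After the gas has cleared, which could take two hours, I will measure reflectance cross-sections and pick the speed that gives about 8 µm in each layer.

Then I can write the full pattern, let it clear and confirm that 0.5 µm fluorescent beads cross all three layers. The melanoma cells go in last, as they would obstruct that test.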